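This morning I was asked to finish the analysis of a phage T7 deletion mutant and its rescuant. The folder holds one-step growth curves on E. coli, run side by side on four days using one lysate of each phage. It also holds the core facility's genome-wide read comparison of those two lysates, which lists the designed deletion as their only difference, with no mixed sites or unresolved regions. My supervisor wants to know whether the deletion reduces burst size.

The usual approach is to compare mutant with rescuant and credit the difference to the edit, and its flaw is that the two may also differ elsewhere. Plaque purification, passage and mislabelling can separate their backgrounds without disturbing the target locus. That matters when only the target has been checked, or when the sequenced material was many passages removed from the working stock.

Here, however, the facility compared the very lysates that went into the growth curves, across their entire genomes. There is no unshared variant to offer a competing explanation. I need no more sequencing and can do the ordinary analysis.

1. I will convert plaque counts to titres, dividing each count by the volume plated and by the dilution expressed as a fraction.
2. I will plot each curve and identify the level before lysis and the plateau after the first burst.
3. I will estimate infected cells by subtracting free phage from the total infective centres before lysis.
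4. I will calculate burst size as the plateau titre, less the initial free phage, divided by the concentration of infected cells.
5. For each day, I will take the natural logarithm of the mutant's burst size divided by the rescuant's. The days are my replicates, since duplicate plates only repeat a count.
6. I will average the four log ratios and form a 95% confidence interval as the mean plus or minus 3.18 standard errors, using the t value for three degrees of freedom. Exponentiating gives the fold difference and its limits.

If the interval lies below one, I will write that the deletion reduces burst size under these conditions and cite the facility's comparison. If it includes one, I will report the range of effects still compatible with the data. I will word the conclusion in terms of the deletion, since removing DNA can also affect an overlapping or adjacent gene.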